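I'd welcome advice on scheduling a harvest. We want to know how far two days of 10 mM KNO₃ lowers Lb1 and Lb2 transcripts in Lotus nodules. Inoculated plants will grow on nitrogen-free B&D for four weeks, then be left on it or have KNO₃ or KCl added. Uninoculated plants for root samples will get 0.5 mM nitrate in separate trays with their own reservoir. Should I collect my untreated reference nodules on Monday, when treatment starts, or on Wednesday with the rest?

Collect them on Wednesday. Lb1 and Lb2 expression falls as Lotus nodules age, so a Monday reference would mix an age difference into your treatment effect.

I did look at where the 0.5 mM feed goes. In Lotus nodules raised without nitrate, two days at that concentration can already lower leghemoglobin transcripts, and using such nodules as the reference makes a high dose seem less effective. In your layout it reaches only the uninoculated plants, which need a nitrogen supply and contribute no nodules. Your reference nodules receive no nitrate, so the groups you have will answer your question.

1. Assign the inoculated plants at random to the untreated, KNO₃ and KCl groups, and grow them under the same conditions.

2. On Monday, give them fresh nitrogen-free B&D containing no addition, 10 mM KNO₃ or 10 mM KCl, respectively.

3. On Wednesday, pick nodules from all three groups in one session, alternating between groups. Freeze them promptly and keep biological replicates separate.

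4. Run a separate qRT–PCR assay for each gene. The two are nearly identical, so use a primer in the 3′ untranslated region for Lb1 and one in the 5′ untranslated region for Lb2.

5. Divide each sample's target quantity by the geometric mean of two stable references, such as ubiquitin and eIF4A.

6. Express the KNO₃ and KCl values relative to the untreated group. The KCl comparison shows whether adding salt alone changes expression.

Leave the feeding scheme as it is, and book a single harvest for Wednesday.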